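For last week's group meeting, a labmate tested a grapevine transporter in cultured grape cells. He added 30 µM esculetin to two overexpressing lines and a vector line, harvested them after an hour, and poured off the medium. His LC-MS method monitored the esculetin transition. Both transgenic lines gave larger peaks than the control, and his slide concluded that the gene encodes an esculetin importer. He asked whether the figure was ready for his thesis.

The figure shows more free esculetin, but an exporter could produce that too. Within an hour, plant cells can turn much of a coumarin dose into stored glycosides. Export can deplete this store while the small free pool grows. His second line offers no protection, because both lines would mislead in the same way.

He should first search fed and unfed controls for derivatives, including isomers 162.053 Da heavier per hexose. He should then repeat the feeding at matched density, filter, and freeze the medium as well as the cells. After extracting cells in acidified methanol, he needs to quantify esculetin and its glycosides in both fractions, with esculin as a glycoside standard.

The deciding number is the cellular share: moles of all forms in cells, divided by moles of all forms in cells plus medium. Provided recovery of the dose is comparable, a larger share with depleted medium supports his importer. A smaller share with enriched medium supports net export. Neither outcome reveals whether esculetin or a glycoside is the form carried.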